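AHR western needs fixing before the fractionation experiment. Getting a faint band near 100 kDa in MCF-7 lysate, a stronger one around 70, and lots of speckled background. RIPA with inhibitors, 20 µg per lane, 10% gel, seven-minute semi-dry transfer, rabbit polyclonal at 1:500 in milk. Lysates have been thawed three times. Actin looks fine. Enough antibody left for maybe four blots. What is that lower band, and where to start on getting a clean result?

The 70 kDa band is most likely an AHR breakdown product, with full-length receptor being your faint band near 100. AHR is easily proteolysed, and actin can look fine after three thaws. The other candidate is cross-reactivity from the polyclonal.

Start with fresh lysate, made on ice with fresh protease inhibitors and EDTA, heated promptly in sample buffer and frozen in single-use aliquots. Load 30 µg on an 8% gel. Seven minutes may undertransfer a protein this size, so use wet transfer at 100 V for 60 to 90 minutes, kept cold, and check with Ponceau.

Speckles usually come from undissolved milk or antibody aggregates. Filter the blocker, spin both antibodies, and try the primary at 1:1,000 overnight at 4°C, followed by three ten-minute TBST washes.

Spend one blot on old lysate, fresh lysate and cells lysed directly in hot SDS buffer, plus HepG2 as a positive control if available. If the lower band fades in the fresh preparations, it was degradation. If it persists, test AHR siRNA, since a band that survives effective knockdown is nonspecific. Switch to a knockout-validated monoclonal if the upper band stays weak.

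To stretch your antibody, trim the membrane to 50 to 150 kDa and reuse the primary in BSA with azide. For the fractionation, keep agonist treatment to about an hour, because longer exposure depletes AHR.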